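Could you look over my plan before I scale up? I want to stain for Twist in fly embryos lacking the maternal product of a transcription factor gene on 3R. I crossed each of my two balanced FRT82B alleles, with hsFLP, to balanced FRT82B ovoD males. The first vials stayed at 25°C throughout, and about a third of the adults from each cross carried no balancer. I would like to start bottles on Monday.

Selection with ovoD depends on females surviving with the mutation over the ovoD chromosome. It fails when that pairing is lethal, as with grainyhead and the common 2R ovoD stock, where you must make clones over GFP and pick dark embryos. Your non-balancer adults appear at the expected third, so go ahead on Monday. Heat-shock the larvae, collect non-balancer virgins, mate them, and stain their embryos. Because ovoD blocks egg production in nonrecombinant germlines, no sorting is needed. Keep some unshocked sisters to confirm that they are sterile.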